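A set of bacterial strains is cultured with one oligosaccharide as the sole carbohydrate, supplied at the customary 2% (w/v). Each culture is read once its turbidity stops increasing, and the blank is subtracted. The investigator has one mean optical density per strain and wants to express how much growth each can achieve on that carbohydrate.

Let Y(c) be final OD at concentration c. The screen measures Y(2%), while the question concerns the maximum of Y. If cells grow until sugar runs out or a fixed acid ceiling intervenes, Y rises and flattens, and excess sugar reveals that maximum. But Y can also turn downward, which this model cannot explain and one point cannot detect. How commonly it does so is unknown.

Therefore, before grading, measure Y at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, changing nothing else. Grade on the independently confirmed peak. The original shortfall is 1 − Y(2%)/Y(peak), which can approach one half.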